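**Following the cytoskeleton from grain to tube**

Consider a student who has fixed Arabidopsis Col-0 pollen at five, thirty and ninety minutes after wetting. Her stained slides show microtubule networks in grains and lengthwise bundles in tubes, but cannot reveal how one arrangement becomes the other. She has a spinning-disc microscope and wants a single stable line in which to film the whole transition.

Success depends chiefly on the reporter. Tubulin fusions, although dependable in somatic cells, remain largely diffuse in grains. Native promoters, pollen isoforms and matching mutant backgrounds do not cure this, and EB1 fusions also fail. The MAP4 microtubule-binding domain (MBD) labels both stages.

Transform wild-type plants with LAT52::mCherry-MBD, keeping the tag N-terminal. Confirm the domain's source first, as both Arabidopsis and mammalian origins appear in descriptions. Breed a moderately fluorescent line to homozygosity, requiring filaments in grains and tubes.

Because laboratories have had mixed outcomes and MBD can alter arrays, check both stages against anti-β-tubulin staining of wild type, rejecting excessively bundled lines. Germination, growth rate and fertility should be normal, although tubes can grow even without microtubules. Filaments should vanish after about 15 minutes in 1.5 μM oryzalin.

Begin filming dry grains in a humid dish, then add germination medium with 0.5% agarose. The initially diffuse signal should yield faint filaments around the vegetative nucleus and sperm cells within about two minutes. Continue through cage formation and tube emergence.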